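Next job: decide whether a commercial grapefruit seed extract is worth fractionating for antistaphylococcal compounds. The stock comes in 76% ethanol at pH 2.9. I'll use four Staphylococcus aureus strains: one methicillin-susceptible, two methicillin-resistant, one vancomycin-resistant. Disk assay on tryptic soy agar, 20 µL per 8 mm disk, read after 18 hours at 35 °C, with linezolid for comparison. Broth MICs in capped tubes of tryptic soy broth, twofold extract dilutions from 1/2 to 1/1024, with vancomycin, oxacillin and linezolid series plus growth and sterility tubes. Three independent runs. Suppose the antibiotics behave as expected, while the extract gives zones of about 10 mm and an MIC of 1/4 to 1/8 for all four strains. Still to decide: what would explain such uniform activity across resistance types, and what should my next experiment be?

My first thought is that equal activity against all four strains points to a mechanism that ignores altered penicillin-binding proteins and cell wall precursors. A plant compound could do that, but so could the solvent, and none of the listed controls tests it.

So how much ethanol am I adding? A 1/4 dilution contains 19% and a 1/8 dilution contains 9.5%, while the 1/16 tube, where everything grows, contains 4.75%. Ethanol alone stops S. aureus at roughly 8–12%, and capped tubes will retain it overnight. That is enough to account for the whole MIC. The disks fit too: a 10 mm zone around an 8 mm disk is only a 1 mm rim, plausible for about 15 µL of ethanol that evaporates and diffuses away.

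Could acidity contribute? The broth should buffer much of it, although that depends on how much acid is present, which pH 2.9 alone doesn't tell me. It might add to ethanol's effect in the strongest tubes, but I don't need it to explain the result.

I also wonder about synthetic preservatives such as benzethonium chloride, a known problem in these products. However, they inhibit staphylococci at a few micrograms per millilitre, so substantial adulteration should give much larger zones and inhibition far down the series. That seems unlikely here.

The likeliest explanation is therefore ethanol, and these results would not justify fractionation. Next I'd run 76% ethanol adjusted to pH 2.9 through both assays alongside the extract, measuring the pH in each tube. I'd also evaporate an aliquot gently, redissolve the weighed residue in neutral broth with no more than 1% DMSO, and test it against a matching blank. I expect the ethanol control to match the extract and the residue to lose most of the activity. I'd fractionate only if the residue remained clearly active and LC-MS excluded added preservatives.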